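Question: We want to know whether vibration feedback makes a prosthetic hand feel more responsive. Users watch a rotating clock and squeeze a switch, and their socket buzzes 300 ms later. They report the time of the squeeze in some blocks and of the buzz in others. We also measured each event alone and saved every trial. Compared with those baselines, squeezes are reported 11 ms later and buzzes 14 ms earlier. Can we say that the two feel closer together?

Best answer: Subtracting baseline means is customary, but it cannot separate changed perception from occasionally reporting the wrong event. Such slips move both means inward by roughly their rate times the delay, so 4% would give you 12 ms.

Keep all trials, timed from the squeeze. Fix each user's normal densities from their baselines, adding 300 ms for the buzz. Fit (1 − p) × requested-event density + p × other-event density by maximum likelihood, sharing p across judgments. Before claiming anything perceptual, compare each user's AIC against a null model (p = 0) and causal-inference models, which integrate events that seem related.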